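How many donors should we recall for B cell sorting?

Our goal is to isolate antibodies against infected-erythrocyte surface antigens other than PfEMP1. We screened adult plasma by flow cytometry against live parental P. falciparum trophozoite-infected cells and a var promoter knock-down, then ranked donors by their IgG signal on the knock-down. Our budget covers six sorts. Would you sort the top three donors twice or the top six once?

I would redo the ranking first, because your leading donors may simply have strong PfEMP1 responses. Silencing seems to leave some surface PfEMP1, which may account for around half of knock-down binding, and that proportion can differ among donors.

Rescreen on a matched SBP1 knockout if available. Otherwise, expose intact knock-down trophozoite-infected cells to 10 µg/mL TPCK-treated trypsin in PBS for 15 minutes at 37 °C, then inhibit and wash. Keep the concentration low. It generally removes PfEMP1 while reportedly sparing RIFINs, whereas 1 mg/mL would cleave targets you want.

Stain at 1:10 alongside mock-treated cells and digested parental cells, subtracting uninfected-cell and naive-plasma backgrounds. **Rank donors by T, the signal on the digested knock-down or untreated knockout.** If six remain strong, sort each once for diversity.

This approach has had little validation, so check for a plateau across 0, 5 and 10 µg/mL and confirm RIFIN and STEVOR survival by Western blot. Trypsin-resistant PfEMP1 would escape the treatment, and each recovered antibody will still need its target identified.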